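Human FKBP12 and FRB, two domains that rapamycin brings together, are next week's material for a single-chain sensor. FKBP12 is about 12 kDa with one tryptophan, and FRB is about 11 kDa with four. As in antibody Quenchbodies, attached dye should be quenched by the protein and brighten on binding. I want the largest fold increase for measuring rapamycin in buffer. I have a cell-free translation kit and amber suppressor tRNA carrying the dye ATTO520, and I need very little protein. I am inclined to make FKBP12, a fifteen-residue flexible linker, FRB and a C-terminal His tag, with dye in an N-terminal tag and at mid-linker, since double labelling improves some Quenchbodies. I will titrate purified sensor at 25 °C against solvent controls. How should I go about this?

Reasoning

Fold increase is bound brightness divided by unbound brightness, so quenching helps only if rapamycin relieves it. ATTO520 is quenched by tryptophan through electron transfer at near contact. The single tryptophan of FKBP12 lines the floor of its drug pocket, and one of those in FRB lies at its rapamycin-binding surface. Binding should shield both, making a response plausible. The other three in FRB are not necessarily shielded, so a dye within reach of them risks staying dim.

Two dyes can also quench each other by stacking. In the proposed construct they flank FKBP12, which is already folded and changes little on binding. Their flexible tethers may let them meet in both states, lowering both signals without improving the ratio. Closure could even hold the linker dye nearer FRB. For illustration, a dye rising from 20 to 80 units gives fourfold, but adding another that stays at 40 reduces this to twofold. Antibody behaviour depends on a different geometry, so it cannot settle the best labelling or domain order here.

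Double amber suppression will reduce yield, since an efficiency of 20% per site leaves about 4% full-length product. That is tolerable when little protein is needed, and the C-terminal His tag excludes truncated chains while purification removes free dye. Weak binding is also unlikely to limit the response. Rapamycin binds FKBP12 at subnanomolar concentrations, and tethering keeps FRB locally concentrated, so saturation should be reachable well within the drug's solubility.

I would make six small translations, covering both domain orders with dye at the N-terminus alone, at mid-linker alone and at both sites, and choose by the saturated-to-unbound ratio in the planned titration. Comparing the leading constructs with denatured samples, corrected for the denaturant's effect on free dye, would reveal how much quenching binding leaves unrelieved. I am fairly confident that this comparison is worthwhile, because the proposed double label could underperform, but much less sure which arrangement will win.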